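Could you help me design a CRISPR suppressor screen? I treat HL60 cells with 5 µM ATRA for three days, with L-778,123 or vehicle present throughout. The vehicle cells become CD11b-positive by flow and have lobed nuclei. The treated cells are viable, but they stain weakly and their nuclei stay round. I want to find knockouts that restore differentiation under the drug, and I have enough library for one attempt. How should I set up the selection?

The standard selection would collect CD11b-bright cells under the drug, but that assumes the dim cells have failed to differentiate. Continuous L-778,123 suppresses surface CD11b and nuclear lobulation even while the granulocytic program runs. Your two observations can therefore agree on a block that does not exist. Settle this before spending the library.

1. Prepare untreated, drug-only, ATRA plus vehicle, and ATRA plus drug cultures.
2. Duplicate both ATRA cultures. Wash both agents out of the duplicates at 24 hours and continue in fresh medium. At 5 µM ATRA, that pulse is sufficient.
3. On Day 3, run RT-qPCR for ITGAM, ITGB2 and JAML. This is the deciding measurement. Verify that your reference is stable, since ribosomal gene expression and RNA per cell fall during differentiation.
4. Calculate ΔCt = Ct(target) − Ct(reference), subtract the untreated ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).
5. Measure surface CD11b and respiratory burst in the continuous and washed cultures. Record nuclear shape separately, because nuclei can remain round after washout. Disregard growth arrest, which the drug causes alone.

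If the transcripts rise well above the untreated and drug-only levels and follow the ATRA control, the program is proceeding. Surface CD11b and burst after washout confirm that the cells can become functional. You need both findings, since RNA cannot establish maturity and washout alone cannot exclude a reversible block. No cutoff is validated, so weigh partial induction against variation between independent experiments.

With that outcome, there is no differentiation block to suppress. A CD11b sort might instead find genes affecting drug sensitivity or delivery of proteins to the surface, although the idea that this prenylation inhibitor disrupts trafficking remains an inference. Pursue your original question only if transcript induction also fails in viable cells.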